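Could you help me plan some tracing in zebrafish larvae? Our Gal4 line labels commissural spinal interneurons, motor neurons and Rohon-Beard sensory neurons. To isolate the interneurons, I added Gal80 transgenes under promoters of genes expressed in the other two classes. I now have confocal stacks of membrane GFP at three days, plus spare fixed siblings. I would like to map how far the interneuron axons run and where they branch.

Start with all three classes as possible owners of every fiber. Gal80 can silence one class yet leave another labeled, even when that class expresses the gene whose promoter you borrowed. The balance of Gal80 and Gal4 probably differs among cells. Tracing everything green could therefore give your interneurons sensory axons. This caution comes from limited fly evidence, so let your larvae decide.

1. Identify the GFP-positive somata in each larva by position, and counterstain siblings with class markers. Drop a class only when its identified cells lack GFP. This step matters most.
2. Trace any surviving unwanted classes first. Rohon-Beard cells have large dorsal somata, longitudinal central axons and skin arbors. Motor axons exit ventrally toward muscle.
3. Provisionally give the remaining branches to the interneurons. Leave inseparable bundles unassigned, because exclusion requires known, distinguishable anatomy.
4. Confirm the branches, especially their endpoints, with an independent, narrower line whose labeling you have also checked.

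Wherever the interneurons prove to be labeled alone, you can trace them directly.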